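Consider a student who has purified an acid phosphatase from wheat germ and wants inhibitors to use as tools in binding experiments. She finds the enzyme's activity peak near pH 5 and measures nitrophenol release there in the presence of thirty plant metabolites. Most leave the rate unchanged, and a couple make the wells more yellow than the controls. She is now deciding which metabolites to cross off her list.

Every one of those measurements was made at the activity peak, which need not be where inhibition shows. A bacterial acid phosphatase can be stimulated by a ligand in acid yet inhibited by it at pH 8. That evidence is limited and may not extend to wheat, so she should check directly.

She should test all thirty at pH 5 and 8, incubating longer where necessary while keeping rates linear. After quenching with NaOH and subtracting blanks, she divides by the vehicle rate at each pH. Reproducible inhibition at either keeps a metabolite on her list.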